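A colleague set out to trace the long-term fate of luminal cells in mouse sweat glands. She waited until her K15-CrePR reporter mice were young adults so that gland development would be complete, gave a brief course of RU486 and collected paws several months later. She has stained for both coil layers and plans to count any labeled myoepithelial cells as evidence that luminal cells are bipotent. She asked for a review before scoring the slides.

These slides cannot establish bipotency. Waiting for maturity was meant to avoid multipotent progenitors, but K15 seems to become less selective with age. Even brief adult treatment labels myoepithelial cells directly, and they survive for months. She should expect to find them whether or not any luminal cell changed fate.

The essential correction is to repeat the induction in pups, using a piloted daily dose from postnatal day 5 through 9, and reach the same final age through a longer chase. At day 22, she should stain for K8 and smooth muscle actin and determine, for each mouse, the proportion of labeled coil cells that are myoepithelial. It should be close to zero, with luminal labeling well above vehicle levels. At the endpoint, only myoepithelial labeling beyond that baseline and the leak in separately housed, age-matched vehicle controls would suggest a fate change.

Because results are not consistent across laboratories, she should verify the window by comparing pup and adult induction with one reporter. Her existing slides remain useful for tracing both layers together.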